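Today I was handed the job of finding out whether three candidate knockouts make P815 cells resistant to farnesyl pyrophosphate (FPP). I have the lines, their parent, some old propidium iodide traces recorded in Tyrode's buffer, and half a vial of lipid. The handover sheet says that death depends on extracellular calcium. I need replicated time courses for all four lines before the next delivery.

My instinct is to copy the old conditions, but FPP can precipitate when it meets the calcium in Tyrode's. I would be spending 30–60 µg/mL just to see death. A calcium-free stock won't rescue me, since the two still meet in the well.

Does calcium have to be there from the start? It doesn't, so I can use it as the trigger, which should bring the threshold down to about 9–12 µg/mL.

I'll wash twice in calcium-free PBS and put 100,000 cells per well in 80 µL of saline with dye. After a baseline reading, I'll add 20 µL of 5× FPP in saline and set a timer for 10 minutes. Then I'll add 2 µL of 100 mM CaCl₂ to reach 2 mM and follow fluorescence over baseline for an hour. All four lines must get the same delay.

I'll titrate the parent first, with controls lacking either FPP or calcium. I can't be sure timing explains the whole benefit, because saline differs from Tyrode's in other ways, so a few saline wells will get calcium first.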